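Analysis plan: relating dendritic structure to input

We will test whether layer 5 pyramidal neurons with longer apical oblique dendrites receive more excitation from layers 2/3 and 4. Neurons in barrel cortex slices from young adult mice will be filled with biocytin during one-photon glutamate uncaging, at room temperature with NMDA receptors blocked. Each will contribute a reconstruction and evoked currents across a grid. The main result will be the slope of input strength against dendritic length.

We will map every neuron with and without halorhodopsin silencing of parvalbumin (PV) interneurons, and fit the slope separately for each condition and layer. Uncaging recruits PV inhibition, so standard maps alone would omit roughly a third of the upper-layer input detectable during silencing, and could distort the slope. Full-field 593 nm light will run from 7 ms before to 60 ms after each flash. Whether the added signal represents additional connections remains open. We will therefore report both maps and both slopes, and describe any disagreement as dependent on PV activity.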